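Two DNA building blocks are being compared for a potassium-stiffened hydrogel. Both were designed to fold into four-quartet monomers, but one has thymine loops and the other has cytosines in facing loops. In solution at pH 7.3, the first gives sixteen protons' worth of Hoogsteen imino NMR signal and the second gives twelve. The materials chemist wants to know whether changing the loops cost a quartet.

Reporting a lost quartet now could mistake an invisible layer for an absent one.

Question 1: How could an intact quartet give no imino signal?

Answer: Facing cytosines may pair on top of it. Their switching between protonated and neutral states over microseconds to milliseconds can broaden all four neighboring iminos beyond detection. Even a chilled sample may remain in this exchange regime.

Question 2: What should the chemist measure instead?

Answer: She should step the already folded material through pH values near 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, with no further annealing. In the most complete spectrum, likely below pH 6, she measures one conformer's total Hoogsteen area A and average resolved one-proton area a. The quartet number is A/(4a), even if recovered signals overlap.

Question 3: When would a count of four apply at pH 7.3?

Answer: It applies if the fold survives, as judged by constant aromatic conformer ratios and an otherwise persistent fingerprint. How often quartets hide this way is unknown, so she should also trace cyclic H1–H8 NOEs around each layer.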